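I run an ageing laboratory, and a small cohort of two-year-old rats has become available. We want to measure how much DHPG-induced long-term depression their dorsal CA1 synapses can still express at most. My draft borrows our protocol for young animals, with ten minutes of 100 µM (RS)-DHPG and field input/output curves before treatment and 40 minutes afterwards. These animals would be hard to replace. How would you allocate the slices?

Put your first slices at 1 mM and 3 mM. Even in young adults, 100 µM reaches only about half the ceiling, with EC50 values close to 120 µM for dorsal CA1 and 70 µM for ventral. A modest response in old tissue could therefore look like lost capacity when more agonist would deepen it.

Distribute the remaining slices among vehicle, 10, 30, 100 and 300 µM, balancing animals across treatments. Use about four complete slices from each dorsal end, all cut alike. For 1 mM, dissolve 3.7 mg freshly in 20 mL of saline and check the pH.

From plots of EPSP slope against fibre volley amplitude, take the percentage fall in gradient as your depression. Fit it to maximum × C^h / (EC50^h + C^h), with C as concentration and h unconstrained.

These starting values have a narrow basis and may shift with age. Quote a maximum only if 1 and 3 mM agree and the fit pins down the plateau. Reserve tissue to confirm that combined mGlu1 and mGlu5 antagonists prevent the millimolar effect, and check that volleys remain stable.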